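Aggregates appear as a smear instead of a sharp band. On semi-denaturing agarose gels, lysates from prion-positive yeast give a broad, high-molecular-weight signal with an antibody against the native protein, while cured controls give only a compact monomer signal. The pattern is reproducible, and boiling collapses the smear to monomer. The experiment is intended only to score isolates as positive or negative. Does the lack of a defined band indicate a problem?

No, a smear is exactly what a prion-positive sample should give on a semi-denaturing agarose gel. The aggregates break down in SDS into resistant polymers containing widely varying numbers of subunits, so they migrate as a continuous spread of sizes. Your controls support that reading, since the signal is absent from cured cells, is reproducible and collapses to monomer on boiling. There is no reason to try to sharpen it.

Score an isolate as positive when it shows a high-molecular-weight smear clearly above the cured control, and as negative when it shows a good monomer signal with nothing above it. Positives can retain some monomer, and the position and intensity of the smear can differ between prion variants, so an isolate need not match your positive control exactly. A lane with neither smear nor monomer is a failed sample and should be repeated.

Keep a known positive and a cured control on every gel, load similar amounts of total protein and prepare the samples the same way each time, typically in 2% SDS for five to ten minutes at room temperature. Take a longer exposure before calling negatives, because weak variants can give a faint polymer signal beside a strong monomer. Keep clearing spins gentle and the gel cool too, so that you don't pellet or melt the polymers.

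For a borderline isolate, restreak it and test a fresh lysate from two or three single colonies, since a culture that is losing the prion can give a weak smear. Otherwise, you can go ahead and score your isolates with the assay as it stands.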